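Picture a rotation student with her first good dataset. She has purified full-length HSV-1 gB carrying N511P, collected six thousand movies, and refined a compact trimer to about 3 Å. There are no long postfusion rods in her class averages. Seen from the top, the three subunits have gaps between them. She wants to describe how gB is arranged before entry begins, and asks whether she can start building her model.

She can build it, but it will describe the primed state. Follow the central helix through the three conformations: it is straight in closed prefusion gB, kinked in primed gB, and straight again after fusion. Now put a helix breaker in it. Which conformation wins? The middle one does, whether you use N511P or H516P. Those gaps are the opened apex.

What she most needs is to take the proline out. She should make tagged wild-type residues 31–904 with a signal peptide in human suspension cells, then solubilize in DDM/CHS at pH 8. You might fear collapse, but the tethering helix and membrane-proximal region restrain the protein, and something like eight particles in ten stay closed. That figure has not been widely tested, so she should count for herself by 3D subclassification, looking for straight helices under a sealed top.

And if she wants a single population? She ties together two residues that part on opening, using S392C/A527C alone. That bends the 392 loop a little, so wild type remains her structural standard.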